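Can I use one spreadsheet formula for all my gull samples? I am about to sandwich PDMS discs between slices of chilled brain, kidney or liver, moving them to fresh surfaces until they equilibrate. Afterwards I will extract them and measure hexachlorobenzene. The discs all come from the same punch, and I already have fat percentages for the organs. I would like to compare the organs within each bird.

Yes, provided it includes each disc's own weight gain. Discs absorb lipid, which brings additional hexachlorobenzene along. Identical discs can take up twice as much in one organ as in another, and fat percentages won't predict it: brain tends to give half the gain of leaner kidney. That figure is uncertain, particularly for birds, so run replicates.

Use a microbalance before exposure and after wiping, rinsing and drying. The polymer concentration is then A / (m + K × gain), where A is the blank-corrected amount, m the original mass and K your compound's lipid/PDMS partition coefficient (23 is a rough substitute).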